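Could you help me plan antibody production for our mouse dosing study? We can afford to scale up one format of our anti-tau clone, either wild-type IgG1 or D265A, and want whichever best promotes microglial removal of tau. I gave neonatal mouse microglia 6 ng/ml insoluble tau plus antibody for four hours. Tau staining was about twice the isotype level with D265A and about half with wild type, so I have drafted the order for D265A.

Provisionally switch the order to wild type. Staining shows tau that entered and has not been degraded. D265A complexes still enter, but without Fcγ receptor engagement they clear poorly, which would explain your brighter cells.

Using above-background spot area per viable cell, calculate net lowering as 1 − candidate/isotype. Wild type scores +0.5 and D265A scores −1. Their identical variable domains argue against masked detection.

Confirm this across doses in three preparations, then scale up the format that lowers tau most. Whether that benefits mice remains for your study to test.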